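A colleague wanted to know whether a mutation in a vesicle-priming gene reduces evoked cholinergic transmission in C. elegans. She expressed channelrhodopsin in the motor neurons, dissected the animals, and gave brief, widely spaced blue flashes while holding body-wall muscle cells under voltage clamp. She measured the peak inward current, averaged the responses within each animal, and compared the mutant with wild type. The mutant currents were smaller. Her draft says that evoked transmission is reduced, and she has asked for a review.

The analysis supports her statement. A priming mutant and a peak measurement do call for a second look, because in pooled muscle calcium imaging these mutants can match wild type at the peak. More excitable muscle probably makes up for the weak input. With that readout, one has to stimulate for roughly 120 seconds and compare the decline after normalising each trace to its peak.

She recorded under voltage clamp, though. With the membrane potential held fixed, muscle excitability cannot amplify a small synaptic input into a full response. The peak current reports evoked transmission directly, and she needs no fatigue score to make this claim.

She should keep the comparison as it stands, with the animal as the unit of replication, and confirm that holding potential, series resistance, bath calcium and flash strength were comparable between groups. She should show the individual values and the difference with its uncertainty. If she later wants to place the defect on the presynaptic side, responses to applied agonist would help exclude a change in the receptors.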